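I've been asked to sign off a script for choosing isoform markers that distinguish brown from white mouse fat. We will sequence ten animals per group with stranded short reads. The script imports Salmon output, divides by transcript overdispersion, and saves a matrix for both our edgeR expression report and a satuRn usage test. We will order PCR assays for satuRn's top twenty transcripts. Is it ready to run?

I notice that a single preprocessing step feeds two analyses. Corrections are built around a model's assumptions, so sharing one is only safe if each recipient can use what comes out.

The edgeR report wants approximately negative binomial counts, which division supplies. The satuRn branch works with fractions of a gene's total. If sibling isoforms have different divisors, both the fractions and the total move. Nobody has established that this is the mechanism, but division can bring more false discoveries into satuRn's highest ranks, and those ranks are our shopping list. We could pay for assays that distinguish nothing.

Ten animals per group makes satuRn a reasonable option. With three to five, I'd expect very little from it.

So the script needs a fork before the division. Raw estimated counts go to satuRn. Divided counts stay with edgeR, and would also help limma or DEXSeq, though hardly DRIMSeq. I'll add diffSplice on the divided branch, using edgeR 4.6 or later, as our main ranking. Since labs disagree about the penalty and I don't know its size here, I'll also run satuRn both ways once, and test a few disputed candidates in independent tissue before ordering the full panel.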